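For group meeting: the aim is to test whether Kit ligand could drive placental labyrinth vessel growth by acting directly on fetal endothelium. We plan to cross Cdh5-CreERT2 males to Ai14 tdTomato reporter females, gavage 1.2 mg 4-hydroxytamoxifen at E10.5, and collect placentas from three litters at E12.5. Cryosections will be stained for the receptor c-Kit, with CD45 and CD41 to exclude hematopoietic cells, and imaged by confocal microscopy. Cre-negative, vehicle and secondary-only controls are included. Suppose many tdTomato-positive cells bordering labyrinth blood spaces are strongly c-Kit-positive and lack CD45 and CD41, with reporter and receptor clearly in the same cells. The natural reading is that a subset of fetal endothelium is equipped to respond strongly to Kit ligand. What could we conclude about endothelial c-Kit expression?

Your reading depends on whether tdTomato identifies fetal endothelium, so consider what else could carry it. Cre comes from the father, which excludes maternal cells. Cdh5-CreERT2 can label blood cells emerging from hemogenic endothelium around E10.5, and these can be strongly c-Kit-positive, but CD45 and CD41 largely deal with them. Your controls address reporter leak and secondary antibody background, and you stipulate that both signals are in the same cells.

That leaves trophoblast, which also inherits the paternal Cre. The labyrinth has two kinds of blood space: fetal capillaries lined by endothelium, and maternal sinusoids lined by trophoblast. Bordering a blood space therefore does not make a cell endothelial. Trophoblast that contacts maternal blood can adopt endothelial features, including Cdh5 expression, so there is a real risk that this driver labels some of it. Trophoblast can also express c-Kit, and it lacks CD45 and CD41.

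Would any control reveal this? Recombination in trophoblast would require both Cre and tamoxifen, so the Cre-negative and vehicle samples would be clean. The colocalization would be real, and it would recur in all three litters. I can't say how much trophoblast your driver labels, but it could produce the whole observation, and it would point to Kit ligand affecting vessels indirectly, if at all.

You could therefore conclude that some conceptus-derived, apparently nonhematopoietic, Cdh5-lineage cells express c-Kit strongly, but not yet that they are endothelial. Even confirmed endothelial expression would only make a direct response plausible, since staining intensity does not measure signaling.

Keep the cross and the collection, but stain spare sections for c-Kit together with the endothelial nuclear marker ERG and the trophoblast marker cytokeratin. A nuclear marker helps because the two layers are so thin and closely apposed. Call the tdTomato-positive, c-Kit-bright cells fetal endothelium only if they are ERG-positive and cytokeratin-negative.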